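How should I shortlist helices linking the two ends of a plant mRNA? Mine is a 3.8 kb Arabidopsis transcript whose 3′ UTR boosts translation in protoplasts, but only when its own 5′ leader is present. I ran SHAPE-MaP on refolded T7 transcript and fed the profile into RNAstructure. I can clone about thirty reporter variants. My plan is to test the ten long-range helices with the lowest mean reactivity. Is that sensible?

**Best answer:** Run the fold again with the SHAPE file left out before you order primers. Your profile reports the majority structure in buffer. The leader might contact the UTR only when translation factors are bound, in which case your restraints could penalize precisely the helix you want. Tweaking the slope and intercept, or drawing more restrained samples, is no dependable cure.

Use the complete transcript, remove any distance cutoff, and sample both runs. Thirty variants cover ten helices, so try four found in both runs, three found only with SHAPE and three found only without it. Order each set by its own pairing probabilities.

Above all, drop your reactivity filter for that last set, and don't discard members whose strands have local alternatives. Both features are compatible with a contact that forms only in cells.

Make two one-sided mutants and the compensatory combination per helix. Normalize to wild type, and look for a combination clearly exceeding both singles and their product. The allocation is a judgment call with unknown error rates, so let rescue decide.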